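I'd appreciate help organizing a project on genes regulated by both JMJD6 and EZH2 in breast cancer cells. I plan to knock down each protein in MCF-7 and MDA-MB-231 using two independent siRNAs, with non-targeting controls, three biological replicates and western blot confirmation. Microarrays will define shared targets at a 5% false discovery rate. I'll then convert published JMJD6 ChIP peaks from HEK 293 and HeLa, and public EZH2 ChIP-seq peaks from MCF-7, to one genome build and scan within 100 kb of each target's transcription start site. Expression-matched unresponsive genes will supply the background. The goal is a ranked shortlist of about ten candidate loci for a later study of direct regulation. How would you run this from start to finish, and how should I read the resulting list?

Assigning peaks to nearby genes works best for sharp binding sites measured in the same cells as the expression response. Your JMJD6 peaks come from other lines, so some will be absent in breast cells, particularly at enhancers. That would undermine a claim of co-binding, but your targets come from knockdowns in breast cells, and the peaks only prioritize them for testing. Most borrowed sites could need discarding without invalidating the expression results, so the likely cost is some failed or missed candidates.

The method also assumes that a nearby peak is informative. EZH2 often forms broad domains, and a 200 kb window catches many peaks by chance. Your expression-matched background measures that chance rate, while scoring domain overlap and favoring promoters keeps the ranking useful.

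I would go ahead. Confirm each knockdown, blotting for both proteins, then normalize the arrays and test each line separately at 5% FDR. Require both siRNAs to agree in direction, and intersect the JMJD6 and EZH2 responses, recording whether genes rise or fall. Convert the peaks to one build, check conversion losses, and compare peak proximity in targets and background. Rank first by strength and consistency of response, then by proximity of both proteins, favoring JMJD6 sites shared by HEK 293 and HeLa. Take the top ten.

Read these as genes responsive to both knockdowns with plausible nearby binding sites, better supported in MCF-7, where the EZH2 data originate. ChIP-qPCR for both proteins in both breast lines is the natural first test in your later study.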